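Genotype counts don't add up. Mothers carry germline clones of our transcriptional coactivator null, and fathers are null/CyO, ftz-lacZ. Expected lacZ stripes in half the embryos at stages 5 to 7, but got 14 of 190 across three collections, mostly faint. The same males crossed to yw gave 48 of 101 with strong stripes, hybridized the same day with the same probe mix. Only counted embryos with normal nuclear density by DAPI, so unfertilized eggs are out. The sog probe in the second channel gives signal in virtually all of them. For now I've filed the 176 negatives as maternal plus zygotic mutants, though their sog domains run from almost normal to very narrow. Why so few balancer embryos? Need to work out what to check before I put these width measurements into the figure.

Most likely the balancer embryos are there, but ftz-lacZ needs the maternal coactivator to fire properly. The yw cross clears the males and probe, and the faint positives fit weak activation. Having sog signal doesn't mean the ftz enhancer works.

Hold the figure, because about 81 of your 176 negatives would then carry a wild-type paternal allele. The range of sog widths could partly reflect zygotic rescue, but don't assign genotypes by width.

The quickest check is to probe clone embryos for endogenous ftz. Weak or missing stripes would support reporter failure, though normal ones wouldn't clear the transgene. The decisive test is single-embryo PCR for lacZ on about 24 negatives, with a control amplicon and some striped embryos from the yw cross. Nearly half should be positive. If almost none are, balancer embryos really are missing, so genotype unselected embryos to see whether your staging or DAPI filter excludes them.

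Also cross clone mothers to wild-type males. Every embryo then gets a good paternal copy, which shows the sog range from maternal loss alone.

For the figure, image stage-matched embryos individually and then genotype by PCR, recovering those already measured if you can. DNA FISH for lacZ is a fallback, whereas another reporter could fail the same way. Until then, pool all 190 as maternally depleted embryos of mixed zygotic genotype.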